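# When a CBS inhibitor raises bacterial H₂S

## An inhibitor picked by homology can work backwards

An inhibitor chosen because a bacterium carries homologs of its target can raise the product it was meant to suppress. Aminooxyacetate (AOAA) is commonly used to block hydrogen sulfide (H₂S) production by cystathionine β-synthase (CBS). Yet in *Shewanella oneidensis*, whose CBS homologs are annotated as cysteine synthases, 50 μM AOAA raises H₂S release from aerobic cultures in rich LB medium at 30°C. Deleting the cysteine synthase gene *cysK* also raises H₂S substantially, and restoring the gene reverses that rise.

The usual reasoning says that an inhibitor lowers H₂S if its target is present and does nothing otherwise. That leaves out an increase, so you could mistake a real effect for a failed experiment.

## Why a CBS hit need not be a sulfide source

Measured H₂S is production minus consumption and other losses. The cysteine synthases CysK and CysM resemble CBS in sequence, but they normally consume sulfide, combining it with O-acetylserine to make cysteine. Like CBS, they use the cofactor pyridoxal phosphate, and AOAA inhibits many enzymes that depend on it.

The likely reason for the rise is that AOAA blocks sulfide consumption by CysK while other enzymes keep releasing sulfide from cysteine. Increased production remains an alternative, for example if AOAA leaves more cysteine available for breakdown and losing *cysK* separately alters sulfur metabolism. Either way, the response to AOAA is a net effect and cannot identify the enzyme responsible.

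## Checking AOAA in your strain

Grow cultures side by side in your usual medium, with and without AOAA, using 50 μM as a starting point. Compare H₂S per unit of cell density with lead acetate strips or the methylene blue assay, keeping the signal below saturation so that an increase is visible.

A workable way to interpret a rise is to measure H₂S in deletion and complemented strains for suspected consumers such as *cysK*, alongside the wild type. This shows whether the gene limits net H₂S release, though it does not identify AOAA's target.

## What to expect from a CBS homolog

The rise is known for *S. oneidensis* MR-1 under the conditions above. It isn't established for other bacteria, doses or growth conditions, or as an effect on CysM. Expecting a decrease remains reasonable where a true CBS is known to supply the sulfide.

When your only evidence for CBS is homology, especially to proteins annotated as cysteine synthases, plan for AOAA to move H₂S in either direction. Treat a reproducible rise as real, make *cysK* your first candidate for deletion, and do not assign H₂S production to CBS from the inhibitor alone.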